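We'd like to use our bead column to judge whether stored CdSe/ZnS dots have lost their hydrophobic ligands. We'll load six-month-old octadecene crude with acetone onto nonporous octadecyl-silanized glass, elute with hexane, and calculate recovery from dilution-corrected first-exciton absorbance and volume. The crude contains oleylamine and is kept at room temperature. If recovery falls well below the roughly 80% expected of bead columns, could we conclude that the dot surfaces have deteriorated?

Most people would worry that old dots glow less, but you're counting by absorbance, so dimming won't be mistaken for loss.

My concern is that you're reading retention as a property of the particle, in a device where it depends on how two liquids behave. When particles ride in a liquid that coats a support, they stay as long as that liquid stays. Add something that mixes with it and healthy particles can leave as readily as damaged ones.

Your dots ride in a ligand-rich layer of octadecene. Loading with ethanol leaves less of this on the beads and yields agglomerates with no hold of their own, and acetone probably does the same. Recovery would then be low even for fresh material, and you might condemn a sound stock. The 80% figure applies to methanol loading and rests on limited evidence from one formulation, so it can't be your control.

Load with a solvent that is immiscible with the crude. Use methanol, first confirming under UV that shaking it with crude and beads coats the beads with fluorescence. Condition the column with it and co-inject about 2 mL of crude per 24 mL of column. Taking VE as the volume that flushes out 99.5% of a dye pulse, wash with 2 VE of methanol. Ethanol extracts impurities better, but give it only 0.5 VE, after the methanol and before the hexane. Run fresh and stored crude this same way before attributing any shortfall to storage.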